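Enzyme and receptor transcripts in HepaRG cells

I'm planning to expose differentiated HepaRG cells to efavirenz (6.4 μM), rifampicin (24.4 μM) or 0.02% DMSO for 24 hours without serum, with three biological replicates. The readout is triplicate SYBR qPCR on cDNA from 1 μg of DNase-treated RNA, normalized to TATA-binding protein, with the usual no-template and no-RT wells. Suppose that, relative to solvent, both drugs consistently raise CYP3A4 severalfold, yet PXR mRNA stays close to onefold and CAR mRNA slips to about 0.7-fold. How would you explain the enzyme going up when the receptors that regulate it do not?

PXR and CAR are switches controlled mainly by ligand binding and location within the cell, and differentiated HepaRG cells already contain both proteins. Once activated, each acts with RXR at response elements upstream of CYP3A4 and recruits coactivators to increase transcription. None of this requires more receptor mRNA. Your qPCR measures the abundance of the receptor transcripts, so it is the target gene, CYP3A4, that reports their activity.

Your pattern is therefore what ordinary induction looks like. Rifampicin is a strong human PXR agonist, and efavirenz can activate both CAR and PXR. At these concentrations, 24 hours is ample time for existing receptors to raise CYP3A4 mRNA severalfold while PXR mRNA stays flat.

The CAR dip does not conflict with this. A value of 0.7-fold is only about half a PCR cycle, so look at its spread across the three biological replicates before calling it repression. If real, it could reflect modest feedback or cross-talk between the receptors, and it would still leave plenty of capacity for induction. Nor could a normalization shift of that size explain a severalfold rise, especially with PXR steady against the same reference.

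I would report that both drugs induce CYP3A4 mRNA without upregulating the receptor transcripts, consistent with activation of existing receptor protein. If you want to assign each drug's effect to a particular receptor, PXR or CAR knockdown would be the next experiment.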